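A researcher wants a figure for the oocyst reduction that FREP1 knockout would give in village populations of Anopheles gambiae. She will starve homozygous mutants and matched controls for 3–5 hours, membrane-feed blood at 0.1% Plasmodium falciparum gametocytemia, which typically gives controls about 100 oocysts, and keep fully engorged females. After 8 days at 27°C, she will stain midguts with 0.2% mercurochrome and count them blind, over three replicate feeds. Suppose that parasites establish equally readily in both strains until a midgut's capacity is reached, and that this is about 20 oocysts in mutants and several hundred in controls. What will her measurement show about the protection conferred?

The main concern is how the infection level in her feeds compares with that in a village. Under your assumption, the knockout lowers the ceiling on oocyst numbers without changing any parasite's chance of establishing below that ceiling. Her feed delivers enough parasites for about 100 oocysts. Controls can accommodate them all, whereas mutants stop at about 20, so she will record roughly an 80% reduction. Blind counts and replicate feeds will reproduce that figure because it is correct for that exposure.

Naturally infected Anopheles gambiae, however, usually carry only a few oocysts, commonly one to five. A blood meal that gives three oocysts in a control will also give three in a mutant. The reduction is zero until exposure exceeds about 20 oocysts, reaches about 50% at 40, and reaches 80% only at 100. Natural burdens are skewed, so the cap would trim the occasional heavy infection and could lower the population mean somewhat. For the 80% figure to carry over, though, most field oocysts would have to sit in very heavily infected midguts, which is unlikely.

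Nor would the cap reduce the proportion of mosquitoes infected. Those it affects would still carry 20 oocysts, each capable of releasing thousands of sporozoites, so they would very probably remain infectious.

Her measurement will therefore show about 80% fewer oocysts with essentially unchanged prevalence, and will greatly overstate protection in villages, where most infected mosquitoes would see no reduction. She should dilute the gametocytes to give control means of roughly 1, 3, 10, 30 and 100 oocysts, ideally adding feeds on blood from naturally infected carriers. She should report both prevalence and intensity at each level, then weight the results by the local distribution of oocyst burdens. Under your assumption, the strains will coincide at low exposures and separate only as counts approach 20.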